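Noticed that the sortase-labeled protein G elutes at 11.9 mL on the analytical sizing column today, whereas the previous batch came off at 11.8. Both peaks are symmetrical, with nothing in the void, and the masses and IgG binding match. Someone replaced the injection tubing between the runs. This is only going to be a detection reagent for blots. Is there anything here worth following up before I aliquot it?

No, go ahead and aliquot it. A 0.1 mL shift is within ordinary run-to-run variation, and new injection tubing can easily account for it by changing the volume ahead of the column. Symmetrical peaks, an empty void, and matching masses and IgG binding are ample evidence for a blot reagent. Just note the tubing change in the instrument log and use 11.9 mL as the reference for the next batch.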